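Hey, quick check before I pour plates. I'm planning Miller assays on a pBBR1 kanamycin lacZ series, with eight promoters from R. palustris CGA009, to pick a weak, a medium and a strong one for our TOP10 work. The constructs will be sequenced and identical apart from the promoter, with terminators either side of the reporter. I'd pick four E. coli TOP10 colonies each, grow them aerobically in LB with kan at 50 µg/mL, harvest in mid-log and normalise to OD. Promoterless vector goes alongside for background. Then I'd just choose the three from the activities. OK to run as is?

Promoters from a GC-rich alphaproteobacterium may behave quite differently in E. coli, because recognition and regulators differ. That would undermine a ranking intended for R. palustris, but these promoters are being chosen for TOP10 and measured in TOP10. The host is therefore the appropriate one. Some may be silent, and the eight may not span a wide range, but the assay will show that directly.

Differences besides the promoter are well contained. The constructs share a sequenced backbone and reporter, and the flanking terminators limit both incoming transcription and readthrough into plasmid functions. Different promoter fragments could give different transcript leaders, but that contributes to the practical output of the parts being selected. A very strong promoter might slow growth, although the modest copy number of pBBR1, mid-log harvesting and OD normalisation make a serious distortion of three broad classes unlikely.

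The background control also deserves a look. TOP10 has no functional β-galactosidase of its own, but carries lacZΔM15, which could be complemented if the backbone retained an expressed lacZα fragment. Any such activity would also appear in the matched promoterless vector, so it would not be mistaken for promoter activity. Four colonies per construct should be enough to distinguish well-separated levels and expose an odd clone.

The plan is very likely sound and can be run as is. Choose three promoters whose activities are clearly separated, with the weak one reproducibly above the promoterless background.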